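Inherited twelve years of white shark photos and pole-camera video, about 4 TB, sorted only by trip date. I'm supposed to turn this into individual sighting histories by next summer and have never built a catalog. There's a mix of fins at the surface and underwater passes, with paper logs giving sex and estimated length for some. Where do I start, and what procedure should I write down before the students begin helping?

Start by backing everything up, then catalog one recent, well-photographed season yourself. That gives you reference animals, a tested procedure and an estimate of hours per trip. I'd write down these steps:

1. Keep originals read-only in their trip folders, with two backups, one off site. Scan the paper logs.

2. Keep linked tables for trips, encounters, media and individuals. An encounter is one shark on one day. Include effort and trips without sharks.

3. Select the best images of each side per encounter, covering the dorsal fin, gills, pelvic region and tail. Record source filenames and video timestamps.

4. Grade image quality from 1 to 3 for focus, angle and visibility, using example pictures. Score distinctiveness separately.

5. Match first on the dorsal fin's trailing edge, then confirm with pigment boundaries where visible. Treat fresh wounds as supporting evidence only, since they heal quickly.

6. Link left, right and surface views only through a clear fin match or continuous footage, because pigmentation differs between sides. Keep unlinked records provisional.

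7. Require two independent people to agree on every match or new animal. Only you issue permanent IDs, such as WS0001. Never reuse one, and log every merge.

8. Add logged sex and length only when they clearly belong to that shark. Record female only if the pelvic area was seen well enough to exclude claspers.

Before students begin, test them on about 30 encounters you've verified. Then work backward through the years, rechecking about 10% of their work and updating reference photos as fins change.

A spreadsheet and the free photo manager digiKam are enough to start. If you reach several hundred sharks, ask Sharkbook about automated fin matching to shortlist candidates.

If your pilot shows you'll miss summer, process the best fin photos across all twelve years first and leave most video for later. You'll still have usable histories spanning the whole study. Reserve the final month for finding duplicates.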